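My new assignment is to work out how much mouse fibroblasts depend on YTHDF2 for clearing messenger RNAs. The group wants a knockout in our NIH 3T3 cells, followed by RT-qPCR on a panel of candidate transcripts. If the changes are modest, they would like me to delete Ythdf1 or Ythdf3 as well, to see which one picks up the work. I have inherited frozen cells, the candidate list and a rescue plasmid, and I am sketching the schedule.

A knockout comparison can only show the loss of something the parent was making. Human HAP1 cells can lack FASTKD2 without any editing, so deleting it may remove nothing, and deleting a relative may leave two gaps. Evidence on that absence is mixed across laboratories, and it says nothing definite about my fibroblasts. I have to look for myself, because every clone and rescue will inherit the same background.

My most important job therefore comes before ordering guides. I will measure all three YTHDF members in our stock by RT-PCR and immunoblot, using reagents that distinguish them. Mouse cells known to express each one will tell me whether a blank lane means absence or a failed assay. Whole-cell lysate suits these proteins. For mitochondrial ones, I would add enriched mitochondria and a mitochondrial loading control.

If YTHDF2 is missing, I will move to an expressing line or compare added YTHDF2 with empty vector.

If a paralog is missing, I will record that and discuss compensation only by the one present. To isolate the loss of YTHDF2, I can put the paralog back into both parent and knockout. A weaker knockout effect afterward would favor compensation.

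After editing, I will blot the family again, along with the associated decay machinery. A drop could cause part of the phenotype, and a rise could mask it. Rescue should bring these proteins back to their starting levels.

Then I will compare single and double knockouts for each transcript separately, assaying precursor and mature RNA. Relatives may cooperate on one message and oppose each other on another, which an average would hide.

Finally, I will measure translation before claiming any loss of function, since protein synthesis can hold steady despite a large fall in mRNA. If all three members are expressed and the other two stay level after editing, I can interpret the single knockout in the ordinary way.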